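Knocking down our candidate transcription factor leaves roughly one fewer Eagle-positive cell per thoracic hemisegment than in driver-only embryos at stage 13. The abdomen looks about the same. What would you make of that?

It could be a real lineage defect, and I would look first at the thorax-only Eagle neuroblast, provisionally called NB3-4. Both regions have NB2-4, NB3-3, NB6-4 and NB7-3, so losing this fifth cell would spare the abdomen. NB6-4 is next, since it makes neurons and glia in the thorax but only glia in the abdomen. One cell is a small difference, though, so I would work through these checks.

1. Rescore blind in tightly staged stage 12 embryos, since thoracic NB6-4 and NB7-3 normally die around stages 13 to 15. Start with about ten embryos per genotype, treating each embryo as one replicate. How often all five are detectable is uncertain, so establish that in controls.
2. Find which cell is missing, using Msh and Deadpan. NB3-4 is Msh-positive and sits where you would expect NB3-3, its Msh-negative lateral neighbour. A consistent gap suggests a lineage defect, while scattered losses suggest timing or weak staining.
3. Add Repo if both are present. Losing the NB6-4 neuroblast and its neurons while keeping glia would suggest an abdominal-like fate. Any neuroblast still in place without Eagle suggests lost expression.
4. Count again at stage 15, including progeny. Recovery in the affected lineage favours delay, while a persistent deficit merits phospho-histone H3 and cleaved Dcp-1 staining at stages 11 to 13 to separate reduced division from death.
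5. Confirm with a second, nonoverlapping RNAi or a mutant, and include a UAS-only control.

Check that the driver is equally active in the abdomen before calling the effect thorax-specific. If it holds up but stays small, try 29°C for all genotypes, as embryonic RNAi is often partial.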